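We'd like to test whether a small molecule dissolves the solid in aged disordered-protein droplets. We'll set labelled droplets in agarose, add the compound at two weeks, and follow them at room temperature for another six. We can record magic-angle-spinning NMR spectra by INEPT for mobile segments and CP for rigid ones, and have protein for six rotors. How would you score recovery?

You'll be comparing before and after across a long interval, using signals that depend on how material behaves as well as how much there is. If that behaviour shifts, it can imitate the effect you hope for. Sleep researchers face this with cages that detect stillness: a sedative gets too much credit, probably because mice lying quietly awake count as asleep.

Your equivalent is molecular motion, which strengthens INEPT without adding mobile protein. Scoring the INEPT gain could make a useless compound look effective.

Even untreated droplets can give stronger, sharper INEPT signals over weeks while keeping their solid, probably because the protein left in the liquid tumbles faster. Experience differs among labs, so check by giving three rotors vehicle alone.

Record both spectra from packing, since solid can appear within hours, and carry on after CP flattens, when INEPT may still be rising. Fit each signal separately. Measure linewidths and proton and carbon T2 in both groups, because the compound might itself alter motion, and run gels on parallel samples to look for fragments. Score recovery as a fall in CP relative to both its pretreatment value and vehicle, supported by an INEPT gain that survives correction for relaxation and exceeds the roughly 10% uncertainty between sessions.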